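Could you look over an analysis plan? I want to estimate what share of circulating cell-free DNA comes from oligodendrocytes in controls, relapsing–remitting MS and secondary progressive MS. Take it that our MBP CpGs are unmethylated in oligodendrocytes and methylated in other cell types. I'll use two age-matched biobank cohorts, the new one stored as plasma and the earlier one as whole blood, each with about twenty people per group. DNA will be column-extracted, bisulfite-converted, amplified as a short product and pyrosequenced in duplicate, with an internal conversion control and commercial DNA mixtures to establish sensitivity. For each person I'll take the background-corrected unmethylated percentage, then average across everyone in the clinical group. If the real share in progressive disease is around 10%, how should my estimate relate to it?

Your percentage depends on all the DNA in the tube, so I'd first compare what the two sample types contain. Plasma carries roughly 5–10 ng of cell-free DNA per mL. A millilitre of whole blood holds about half that, plus around five million leukocytes at 6 pg each, or roughly 30 μg. Cellular DNA therefore outweighs cell-free DNA by something like 5,000 to 10,000 times. The column recovers it, your short amplicon amplifies it, and it is all methylated at your sites.

A true 10% share thus becomes about 0.001–0.002% in whole blood, against a pyrosequencing floor of roughly a few percent. Those samples will read essentially zero after background correction, whatever the diagnosis. Lacking blood cells is exactly what makes plasma the right material. Spinning the archived blood now won't rescue it if it was frozen, because lysis of even 0.1% of the leukocytes releases several times more DNA than the whole cell-free pool. Your conversion control and commercial mixtures would pass without revealing any of this.

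Template numbers in plasma are a smaller concern. One millilitre gives roughly 1,500–3,000 copies, of which perhaps a few hundred survive extraction and conversion in amplifiable form. At 10%, that leaves a few dozen unmethylated molecules, which adds scatter but should support a group mean.

With equal cohorts, you would be averaging about 10% with about zero, so expect an estimate near 5%, half the real share. Differences between clinical groups would be roughly halved too. Estimate the share from the plasma cohort alone, where you should get close to 10% provided the plasma was separated promptly. Use the earlier cohort only if separated plasma aliquots exist, or as a check on leukocyte background.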